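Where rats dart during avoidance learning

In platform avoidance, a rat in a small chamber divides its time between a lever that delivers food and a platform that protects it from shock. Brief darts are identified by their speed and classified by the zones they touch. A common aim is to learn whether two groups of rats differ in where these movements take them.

A quick analysis can mistake where rats move fast for where they go. Including one more second of track on each side of a dart can make a large group difference in single-goal darts undetectable and bring other differences into view. The longer window is not necessarily truer, as it may capture more of one trip or combine separate movements. Classify every dart twice, once from onset to offset and once from 1 s before to 1 s after those limits. Compare the groups both ways and report both, stating which conclusions change.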